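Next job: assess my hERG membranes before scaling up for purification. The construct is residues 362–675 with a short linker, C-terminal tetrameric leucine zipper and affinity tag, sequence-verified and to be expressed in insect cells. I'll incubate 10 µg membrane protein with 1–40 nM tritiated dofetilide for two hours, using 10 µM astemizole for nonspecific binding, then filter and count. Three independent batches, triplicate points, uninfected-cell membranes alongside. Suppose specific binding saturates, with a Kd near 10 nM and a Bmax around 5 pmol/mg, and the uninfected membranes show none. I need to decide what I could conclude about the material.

I'll follow the protein first. Residues 362–675 retain the voltage sensor and pore, including the drug-binding residues Tyr652 and Phe656. Some chains will assemble, while others may misfold or aggregate, and both kinds can end up in the membrane pellet. Could the zipper have spoiled assembly or the drug site? Dofetilide binds in a cavity formed by four subunits, so serious distortion should weaken or abolish binding. A Kd near 10 nM is in the range expected for full-length hERG membranes, which argues strongly against that.

Next I'll follow the ligand. It can remain free, enter lipid, stick to the filter or bind protein. Astemizole subtraction and the negative uninfected membranes make hERG the convincing source of specific binding. Each well holds about 50 fmol of sites, or 0.25 nM in an assumed 200 µL, so specific binding depletes only about 2% of the ligand. Losses during quick, cold washes should be modest, and 40 nM reaches about 80% occupancy, enough for a reasonable Bmax.

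Finally, I ask what goes uncounted. Misfolded chains are invisible here, so Bmax measures binding-competent channels without revealing their share of total expression. Assuming one site per roughly 170 kDa tetramer, I get a little under 1 µg per mg of membrane protein.

I would conclude that the membranes contain assembled hERG pores with a native-like dofetilide site, at about 5 pmol/mg, which supports scaling up. Voltage gating and stability in detergent remain separate questions, so I would track binding through the first solubilisation.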